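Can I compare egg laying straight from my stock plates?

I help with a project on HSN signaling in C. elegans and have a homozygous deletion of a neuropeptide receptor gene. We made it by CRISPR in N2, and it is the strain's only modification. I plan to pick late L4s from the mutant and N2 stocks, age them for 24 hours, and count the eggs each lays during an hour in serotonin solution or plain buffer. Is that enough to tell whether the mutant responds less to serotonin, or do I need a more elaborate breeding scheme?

Best answer: Yes, pick them from your stocks.

The extra breeding you may have seen in HSN work applies to animals carrying the channelrhodopsin insertion *wzIs30*. Two copies disrupt HSN development in some worms, and a mutant may be more susceptible than its control, so damaged neurons can pass for a signaling defect. People therefore mate transgenic males to nontransgenic hermaphrodites and assay the heterozygous daughters.

Your deletion is the only modification in an N2 background. Neither strain has a transgene, so there is no transgene dose to reduce, and N2 is the right control.

Grow both strains at the same temperature with plenty of food, and stage them as planned. Put one adult in each well, run both genotypes in serotonin and buffer side by side, and count without knowing which is which. Repeat on separate days, then compare the increase over buffer between genotypes. Check that both strains start with eggs available to lay. As with any new allele, confirm a difference by rescue or with an independent deletion.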